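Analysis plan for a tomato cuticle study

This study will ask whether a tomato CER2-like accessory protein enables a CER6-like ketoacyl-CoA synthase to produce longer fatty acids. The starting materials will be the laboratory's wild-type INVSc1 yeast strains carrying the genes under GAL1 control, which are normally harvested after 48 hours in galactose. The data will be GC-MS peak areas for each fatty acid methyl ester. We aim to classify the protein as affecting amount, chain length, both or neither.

A lack of longer products at 48 hours will not settle the classification. In this host, maize ZmKCS5 and ZmKCS6 paired with GL2 or GL2-LIKE only increase existing fatty acids under that protocol, yet make new 30:0 under the GPD promoter after 72 hours in glucose. Whether tomato proteins share this behavior is unknown, so the analysis will proceed in stages.

1. Every run will include the pair, empty vectors and each gene alone, using independent transformants. We will retain the diploid host and its intact elongase, since the maize pairs give no extension in haploids lacking ELO3.

2. A separate aliquot of control extract will receive a trace of 30:0 standard. If the spike cannot be seen, we will improve detection before scoring samples.

3. We will record two outcomes. Amount will be the sum of very long chain fatty acids, normalized to an internal standard and dry cell mass. Chain length will be the longest identified product. Extension will mean a longer product present in the pair and absent from every control.

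4. If the 48-hour cultures show extension, we will accept it and retain the protocol.

5. If they do not, we will harvest all GAL1 strains at both 48 and 72 hours, which requires no cloning. Should only the pair make a longer product, we will keep GAL1 with the harvest time that reveals it.

6. Otherwise, we will express both genes from GPD on high-copy plasmids in the same host, with matching controls, in selective glucose medium at 30°C for 72 hours. We will adopt these conditions together because promoter, sugar or time could each explain the maize difference.

7. Extension at any stage will be classified as an effect on chain length and followed up in a second wild-type diploid. If neither regime reveals it, we will report any change in amount and give the longest product as the ceiling in yeast under the conditions tested.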